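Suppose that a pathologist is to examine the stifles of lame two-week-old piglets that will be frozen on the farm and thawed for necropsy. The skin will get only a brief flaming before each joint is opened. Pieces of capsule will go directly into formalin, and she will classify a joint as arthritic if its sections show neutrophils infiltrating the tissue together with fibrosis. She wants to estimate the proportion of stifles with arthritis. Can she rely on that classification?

The answer follows from asking how each kind of evidence is produced, and whether it can be produced after death.

A colony on a plate requires only that a living bacterium reach the swab. That bacterium could have been in the joint during life or could have arrived later, and the colony looks the same either way. This is why culture needs care in thawed piglets. Flaming alone leaves some two thirds of joint swabs with mixed flora, and 70% alcohol before a flame of 2–4 seconds lowers that to nearly a third. Even then, growth is not proof of arthritis.

A neutrophil infiltrate requires circulating blood, from which cells leave the vessels and migrate into tissue. Fibrosis requires living fibroblasts to lay down collagen over days. Both processes stop at death. It follows that bacteria entering during storage, thawing or cutting cannot create either change, whatever their route.

The pathologist's criterion consists entirely of these two changes. Skin preparation therefore has no bearing on her count, and she can follow the ordinary procedure.

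1. Open each stifle and take synovial membrane with the underlying capsule from consistent sites.
2. Fix the pieces in about ten volumes of 10% neutral buffered formalin.
3. Embed and section them, and stain with haematoxylin and eosin.
4. Look for neutrophils within the tissue and for fibrosis, distinguishing these from the clefts and loss of cell detail that freezing causes.
5. Divide the number of stifles meeting the criterion by the number with readable sections, and state the criterion with the result.

This gives the proportion of joints with inflammation of that kind, which is what she set out to measure. Adding alcohol would leave every section unchanged. She should keep the brief flaming as planned and diagnose arthritis wherever the sections show those changes.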